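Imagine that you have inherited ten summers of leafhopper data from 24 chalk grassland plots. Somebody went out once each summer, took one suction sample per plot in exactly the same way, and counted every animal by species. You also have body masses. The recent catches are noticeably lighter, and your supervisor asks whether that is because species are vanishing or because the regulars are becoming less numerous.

Now, how much turnover would you see if no time passed? You might mix two years and deal the animals back out, keeping the original totals. But suppose every species fell by a quarter. Your shuffled catches fall by a quarter too. Subtract that, and you have erased the decline.

So stay inside one catch. Take its N animals, draw a Poisson number with mean N/2, and put that many, chosen randomly, in pile A. The rest form B, and neither pile may be empty. In both directions, calculate the biomass lost with missing species, gained with new ones, and changed among shared ones. That is your zero-year point, and no decline can have entered it.

Keep those piles! Compare A with A and B with B across years, so everything rests on half-catches. Using several starting years, follow each component as the gap widens. Do losses deepen from their zero-year value while gains stay flat? That suggests real change, although a missing leafhopper may just have become too scarce to catch.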